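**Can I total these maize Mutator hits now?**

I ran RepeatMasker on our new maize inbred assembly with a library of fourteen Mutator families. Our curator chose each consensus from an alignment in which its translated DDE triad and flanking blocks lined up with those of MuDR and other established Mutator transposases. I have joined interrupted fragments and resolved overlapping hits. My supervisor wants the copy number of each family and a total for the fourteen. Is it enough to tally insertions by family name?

**Best answer**

Yes, go ahead and tally them.

Counting by name goes wrong when nobody has established that the name fits the sequence. RepeatMasker simply passes on the library's classification, so a consensus wrongly filed under Mutator adds every one of its copies to that superfamily. This is a particular worry with vertebrate database entries that show no recognisable Mutator transposase. Such families need comparing with trusted catalytic domains before they enter a total.

Your curator selected all fourteen by exactly that comparison. Their catalytic residues and neighbouring blocks match established transposases, so the labels already rest on the right evidence and you have no reason to repeat the work.

Take the merged annotation, count each insertion once, group the insertions by family, and add the fourteen subtotals. In your methods, give the assembly version, the RepeatMasker settings, your rule for joining fragments and the way the library was chosen. Describe the sum as copies of these fourteen Mutator families, since those are what you searched for.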